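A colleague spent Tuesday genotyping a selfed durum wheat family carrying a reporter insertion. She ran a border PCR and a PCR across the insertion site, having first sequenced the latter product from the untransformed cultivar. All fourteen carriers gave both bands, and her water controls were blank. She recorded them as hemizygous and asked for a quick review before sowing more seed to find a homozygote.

Sequence the across-site bands from those fourteen plants before sowing anything. With disomic inheritance, the chance of no homozygote among fourteen carriers is (2/3)^14, about 0.3%, so bad luck is a poor explanation.

She may already have the plants she wants. In the cultivar, the perfectly matched target can outcompete its homeolog. In a homozygote, the insertion makes that target too long to amplify, and the homeolog can supply a band of identical size. Her controls could not expose this, and more seedlings would be misread in the same way.

She should compare each read with the A and B genome copies at positions where they differ. A plant yielding only the non-target copy is probably homozygous. In that event, she needs primers with more 3' mismatches to that copy, and should see the band vanish from the candidates but persist in hemizygous siblings.

If every read matches the target, the insertion itself becomes suspect. A lethal deletion or rearrangement is possible, though unproven. She should test both junctions and favour another event.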